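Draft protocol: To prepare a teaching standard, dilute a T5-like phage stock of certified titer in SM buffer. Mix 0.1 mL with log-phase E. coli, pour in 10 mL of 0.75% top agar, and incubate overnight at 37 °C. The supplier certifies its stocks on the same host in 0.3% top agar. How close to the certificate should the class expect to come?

Comments: The two counts will be made in gels of different strength. Wherever detection depends on outward spread, a firmer medium probably slows that spread until some events stay invisible. Your overlay is the firmer one, so expect pinpoint plaques and roughly a quarter of the certified titer. Students would blame their pipetting or a decayed stock.

Conventional top agar can undercount severalfold, and switching to dilute agarose would still give smaller, fewer plaques than equally dilute agar. Revise as follows.

1. Make the overlay with ordinary agar at 3 g per liter, over a 1.5% base.
2. Let plates set level for 30 minutes, and incubate lid-up if the layer could slip.
3. Before the course, compare 0.2%, 0.3% and 0.5% agar in duplicate in three independent trials, and confirm that counts have stopped rising by 0.3%.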